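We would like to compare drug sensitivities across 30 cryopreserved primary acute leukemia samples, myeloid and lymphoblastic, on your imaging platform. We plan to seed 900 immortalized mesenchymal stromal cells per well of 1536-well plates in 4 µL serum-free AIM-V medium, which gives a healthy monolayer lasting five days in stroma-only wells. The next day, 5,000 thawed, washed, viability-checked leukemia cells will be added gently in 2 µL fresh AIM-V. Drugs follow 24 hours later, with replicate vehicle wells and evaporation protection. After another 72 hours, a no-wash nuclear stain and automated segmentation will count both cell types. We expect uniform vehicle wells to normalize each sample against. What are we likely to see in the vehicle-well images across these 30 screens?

For uniform vehicle wells, I need the medium to last, the leukemia cells to stay countable, and the stroma to remain a flat sheet beneath them.

Five thousand cells in 6 µL is about 0.8 million per mL, an ordinary density for slowly cycling primary blasts, so I don't expect general starvation. Evaporation is covered, and gentle addition without washing limits mechanical damage. With a well floor of roughly 2.3 mm², blasts 10 µm across cover under a fifth of the area, so crowding alone shouldn't defeat segmentation. Survival after thawing will vary by patient, but normalizing within each sample handles that if enough cells remain.

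That leaves the stroma. The assay lasts five days, and the monolayer is known to last five days, but only when alone. I have nothing showing that it holds with five or six leukemia cells per stromal cell. At about 40,000 cells per cm², it is a near-confluent, contractile sheet, with no serum to supply attachment proteins or much protease inhibition. Blasts adhere to stroma, crawl beneath it and can release proteases and inflammatory cytokines, to very different degrees between patients. A sheet that holds alone could therefore tear and retract.

Would normalization absorb that? Probably not, since tearing is irregular between wells, clumped nuclei are miscounted, and blasts lose their support. A drug that suppresses the damaging blasts could even preserve the stroma, so treated and vehicle wells would differ in more than leukemia killing.

I therefore expect intact monolayers for many samples, but gaps, retracted or clumped stroma, and noisier counts in a patient-dependent subset. I can't predict how large that subset will be. Before committing drug plates, I would run a small vehicle-only co-culture of each sample for the full duration beside stroma-only wells, inspect the raw images, and screen those whose monolayer holds.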